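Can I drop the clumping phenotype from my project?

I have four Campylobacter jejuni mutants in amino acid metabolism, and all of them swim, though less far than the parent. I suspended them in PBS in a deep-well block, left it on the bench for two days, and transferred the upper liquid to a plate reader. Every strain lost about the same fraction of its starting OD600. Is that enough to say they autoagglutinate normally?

Best answer: Not yet, because your suspension medium could be hiding a defect. Weak swimmers may have partly impaired flagella, and such cells can settle like the parent in PBS or plain Mueller-Hinton broth, whichever instrument reads them. Run both media beside Mueller-Hinton broth containing 0.002% Tween-20, starting at OD600 1.0 and including an aflagellate control. Compare the percentage of OD lost at 24 hours, since slower strains can catch up by 48. Support for this recipe is narrow and comes from glass tubes, so check your block against a few tubes.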